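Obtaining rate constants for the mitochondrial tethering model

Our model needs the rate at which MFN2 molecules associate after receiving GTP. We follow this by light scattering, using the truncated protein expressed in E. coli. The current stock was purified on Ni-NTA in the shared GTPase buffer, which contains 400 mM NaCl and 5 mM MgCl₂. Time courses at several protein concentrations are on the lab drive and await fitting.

The shared buffer leaves MFN2 mostly dimeric and occupied by host nucleotide, so these traces do not start from free monomer.

1. Repurify without magnesium, using 1 M NaCl through lysis and Ni-NTA, because together these changes favor nucleotide release.
2. Dialyze overnight in magnesium-free 800 mM NaCl buffer, because release is slow.
3. Supply 5 mM MgCl₂ and 150 mM KCl only at gel filtration, to restore assay conditions.
4. Confirm monomers by light scattering and empty sites by HPLC, since monomers can retain GDP.
5. Record and fit new traces, which now reflect fresh assembly.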